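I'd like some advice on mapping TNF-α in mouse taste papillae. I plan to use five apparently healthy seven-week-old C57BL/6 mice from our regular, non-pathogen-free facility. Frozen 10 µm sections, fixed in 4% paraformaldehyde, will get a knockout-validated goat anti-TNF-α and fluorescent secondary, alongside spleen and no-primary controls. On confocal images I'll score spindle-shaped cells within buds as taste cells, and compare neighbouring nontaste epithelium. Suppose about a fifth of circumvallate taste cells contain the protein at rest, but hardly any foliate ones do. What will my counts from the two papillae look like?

Your counts will follow the true distribution as long as the stain is specific and the cells you score are taste cells. The knockout-validated antibody covers the first point, with spleen and no-primary sections checking that each run has worked.

On the second, white blood cells also make TNF-α, and mice from a conventional facility may carry somewhat more of them. Could they pass for positive taste cells? To mimic your circumvallate result, there would have to be roughly two stained leukocytes for every ten cells in a bud profile, all looking spindle-shaped. That would be a substantial infiltrate, which is very unlikely in healthy young mice. Their leukocytes lie mainly in the underlying connective tissue, with some scattered through the epithelium and few inside buds. They also tend to be round or branched, which confocal imaging lets you distinguish from elongated cells reaching towards the taste pore. An occasional mistake might add a stray positive in either papilla, but it could neither create nor hide a gap this large.

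Both papillae come from the same animals and get the same staining, so you can compare them within each mouse, and five mice should be ample.

Expect about 20 positive cells per 100 scored in circumvallate buds, or roughly one to three in a typical bud profile, and close to zero in foliate buds, most of which will be blank. The circumvallate percentage will vary somewhat between mice but should be clearly higher in each.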